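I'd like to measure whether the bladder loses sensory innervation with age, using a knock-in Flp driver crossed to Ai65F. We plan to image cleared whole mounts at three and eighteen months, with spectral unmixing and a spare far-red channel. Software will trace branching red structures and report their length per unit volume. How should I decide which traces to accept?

Age pigment is the usual worry, but your unmixing should separate it from tdTomato. What remains untested is that the reporter stays dark until switched on. Blocking a process often leaves enough of it to register. Bacteria lacking an enzyme that supplies a surface sugar still respond almost normally to an antibacterial protein that needs that sugar, possibly because a little remains.

If your stop cassette is similarly imperfect, the product is real tdTomato, which unmixing will keep. Any branching structure containing it would inflate nerve length, and could mask or mimic a change with age.

Ai65F can in fact label blood vessels in bladder, trachea and gut without Flp, though nobody knows why. Put a vascular lectin in your spare channel and treat red vessels as probable background. Run the tracer on reporter-only bladders at both ages, matching copy number and exposure, and accept only classes of structure that depend on Flp. Before calling the result total innervation, compare it with an independent sensory marker, since the same cross can label one neuronal population well and miss most of another.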